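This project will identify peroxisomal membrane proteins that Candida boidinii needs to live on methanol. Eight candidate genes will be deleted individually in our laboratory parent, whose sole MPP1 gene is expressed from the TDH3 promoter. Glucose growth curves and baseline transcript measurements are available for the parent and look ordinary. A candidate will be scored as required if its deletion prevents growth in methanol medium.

Scoring depends on a parent that grows on methanol, and this one is expected to fail. One TDH3-driven copy supplies too little Mpp1 to substitute for the induced gene, so every candidate could appear essential.

Deletions will therefore wait until a parent has been qualified. We will compare one, two and three verified copies with a native-promoter complement. MPP1, alcohol oxidase, dihydroxyacetone synthase and FLD1 RNA will be quantified at 0, 1, 2, 3 and 4 hours on methanol, relative to ACT1 and the glucose-grown complement. The induced complement sets the benchmark.

Growth will be recorded over several days alongside supernatant formaldehyde, measured by Nash assay at 410 nm. A passing peak is normal. Persistence will suggest unbalanced production and consumption, while no formaldehyde and no growth will suggest little methanol oxidation.

We will accept the smallest copy number matching the complement in both growth and clearance. Even three copies may fall short, although evidence covers few strains. If none qualifies, all eight deletions will be made with MPP1 under its own promoter.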